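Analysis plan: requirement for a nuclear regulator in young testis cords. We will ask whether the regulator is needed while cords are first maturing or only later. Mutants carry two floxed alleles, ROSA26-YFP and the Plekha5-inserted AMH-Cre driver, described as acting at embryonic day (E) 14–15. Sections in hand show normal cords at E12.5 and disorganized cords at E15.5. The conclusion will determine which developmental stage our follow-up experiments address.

Most people would first set deletion at E14.5, treat E12.5 as unrecombined, and conclude that the cords collapse within a day of losing a late-acting regulator. However, the cited date shows only that recombination has occurred by then. This driver can activate the reporter in essentially all Sertoli cells by E12.5, with protein disappearing about a day later. The damage could therefore reflect an earlier requirement, so we will establish timing first.

**Sampling.** We will collect E11.5, E12.5, E13.5 and E14.5. The stage before E12.5 is essential for documenting onset. E11.5 embryos will be sexed by PCR and will not be presumed negative. Each stage will include Cre-positive reporter controls with wild-type target alleles.

**Cell identification.** We will use GATA4 or WT1 plus position within cords, where present, because AMH and SOX9 may fade after deletion. We will exclude the PAX8-positive rete, where the driver is inactive. Neighboring cells expressing the regulator will serve as staining controls.

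**Measurements.** For each embryo, we will divide YFP-positive Sertoli cells by all Sertoli cells, and protein-negative YFP-positive cells by all YFP-positive cells. We will score cord structure on the same sections.

**Excision.** We will run PCR on sorted fetal YFP-positive cells. Newborn tissue could mislead us if recombined cells die.

**Interpretation.** Labeling, protein loss and cord disruption will each be reported as an interval between stages. Complete labeling at our earliest stage will be reported as recombination by that stage. Follow-up work will start from the interval of protein loss. Normal cords at a stage when protein remains will not count as evidence that the regulator is dispensable then.

**Limits.** Support for the early timing is slim, and findings from other laboratories are mixed. The lag may also vary with allele and protein stability. Anyone applying this plan should check both transitions in their own colony before assigning a window of requirement.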